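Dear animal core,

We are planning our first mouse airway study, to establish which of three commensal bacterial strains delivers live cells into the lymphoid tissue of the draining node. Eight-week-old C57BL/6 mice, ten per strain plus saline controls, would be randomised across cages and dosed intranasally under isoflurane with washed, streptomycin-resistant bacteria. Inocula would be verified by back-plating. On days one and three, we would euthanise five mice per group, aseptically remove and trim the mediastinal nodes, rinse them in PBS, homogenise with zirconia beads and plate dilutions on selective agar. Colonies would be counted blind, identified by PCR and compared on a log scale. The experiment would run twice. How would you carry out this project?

Consider what a colony on these plates would prove: a live bacterium was somewhere in the piece we homogenised. That works well for a spleen, which is large, lifts out cleanly and is almost entirely the tissue of interest. A mouse mediastinal node is roughly a millimetre or two across, buried in fat and close to the airways we have just inoculated.

Trimming and rinsing should remove loose contamination, but they will not reliably remove bacteria in adherent fat, attached lymphatics or the capsule. Nor can homogenisation separate organisms held in the subcapsular sinus from those that entered the lymphoid tissue. With commensals, true counts may be low enough for a scrap of neighbouring tissue to decide the ranking. Saline controls and PCR cannot expose this, because the misleading colonies would be the correct strain from a dosed mouse.

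Recovery is a second concern. Bead milling can kill bacteria as well as disperse tissue, and three strains may differ in fragility. Back-plating verifies the dose, but says nothing about survival through processing or whether a few cells remain detectable after dilution.

Other risks look smaller. Resident flora are handled by selection, PCR and saline controls. Mediastinal nodes are appropriate for an ordinary lung-reaching dose under isoflurane, and days one and three reasonably cover early arrival and short persistence.

I would keep the culture comparison and add two things. First, we should section nodes from a few additional mice per strain, leaving the surrounding fat attached, and locate bacteria with strain-specific probes alongside capsule and lymphatic markers. Second, we should spike small known numbers into uninfected nodes to establish each strain's recovery and detection limit. We would favour a strain only when culture shows viability and imaging supports entry. I am confident that plating alone cannot establish location, though less sure that outside bacteria would actually reverse the ranking.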